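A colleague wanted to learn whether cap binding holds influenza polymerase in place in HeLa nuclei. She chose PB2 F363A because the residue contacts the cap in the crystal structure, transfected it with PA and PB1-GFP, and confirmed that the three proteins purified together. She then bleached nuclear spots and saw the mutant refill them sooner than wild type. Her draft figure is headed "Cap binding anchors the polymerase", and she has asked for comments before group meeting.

The heading is not yet supported. F363A forms normal trimers but loses most of its association with host RNA polymerase II (Pol II). Because slow partners largely determine mobility, it could move severalfold faster for reasons unrelated to caps. Pol II loss may not be its only additional defect.

Her priority should be to repeat the purification through tagged PB1, probing for PA, PB2 and serine-5-phosphorylated Pol II. She should compare Pol II per recovered complex with wild type over several preparations. The endogenous enzyme is needed, since its isolated C-terminal domain may miss contacts.

She also needs a better mutant. F404A retains Pol II and moves like wild type, but it remains active in some labs' hands. She must therefore show that her own construct lacks both cap-dependent transcription and cap binding, measuring the latter directly. H357A/E361A is an independent candidate, although its Pol II binding and mobility are untested.

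With GFP kept on PB1, she should then image wild-type trimer, validated mutant trimer and the fast PB1–PA dimer. A suitable starting point is a 1.4 µm² bleach, frames every 0.4 seconds for 30 seconds, and about 30 cells from three transfections. These settings and mutant behaviours come from 293T cells and need confirming in HeLa.

For each cell, she should calculate (spot − background)/(reference − background), divide by the prebleach mean and find the half-recovery time t½. A uniform circular spot of radius w gives an apparent diffusion coefficient near 0.22w²/t½. Cells as fast as the dimer may lack PB2.

If a verified mutant moves normally, cap binding is probably not the main anchor, and the speed of F363A points to its other damage. Even then, a small active fraction could escape notice. Transcription inhibitors would offer only supporting evidence and would require subassembly and free GFP controls.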